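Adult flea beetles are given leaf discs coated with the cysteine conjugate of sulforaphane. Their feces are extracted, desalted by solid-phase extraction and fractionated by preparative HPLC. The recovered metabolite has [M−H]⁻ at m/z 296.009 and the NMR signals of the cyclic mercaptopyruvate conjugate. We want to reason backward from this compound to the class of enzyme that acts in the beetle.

Begin by analyzing fresh crude extract, for the following reason. Apart from recovery losses, the hydroxy compound isolated equals the amount excreted plus the amount formed during handling.

Two routes can supply it. Transamination removes the cysteine nitrogen, and the resulting keto acid cyclizes. Alternatively, a proposed oxidation removes two hydrogens, and the imine cyclizes with its nitrogen intact. This gives a 4-amino form at 297.041 − 2.016 = 295.025. Spontaneous replacement of its amino group by hydroxyl during purification adds 0.984, giving 296.009.

Because the endpoints are identical, only the precursor distinguishes the routes, and cleanup depletes it. We therefore seek an earlier-eluting 295.025 peak before cleanup, confirm its absence on a precursor-free diet, and follow it through each step.

Both routes keep the cysteine carbons, so the tracer must include nitrogen. With [¹³C₃,¹⁵N]cysteine conjugate, we expect 295 + 4 and 296 + 3. Both equal 299, so retention time must separate them.

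Retained ¹⁵N favors candidates such as L-amino acid oxidases. No amino form, even in short incubations, together with a keto acid requirement favors aminotransferases. Support comes from one beetle species and one isothiocyanate, and the routes could coexist, so test tissue extracts for oxygen and keto acid dependence before cloning.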